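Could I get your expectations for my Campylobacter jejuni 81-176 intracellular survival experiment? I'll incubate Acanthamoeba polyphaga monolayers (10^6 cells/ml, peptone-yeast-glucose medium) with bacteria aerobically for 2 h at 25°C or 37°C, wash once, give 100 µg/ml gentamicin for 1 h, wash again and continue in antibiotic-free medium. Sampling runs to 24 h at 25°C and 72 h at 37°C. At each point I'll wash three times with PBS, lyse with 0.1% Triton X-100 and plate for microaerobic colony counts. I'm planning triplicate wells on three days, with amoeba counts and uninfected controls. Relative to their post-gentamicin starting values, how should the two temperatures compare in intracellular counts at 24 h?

C. jejuni doesn't grow below about 30°C, so at 25°C it can only persist or be digested. At 37°C it can multiply if oxygen is low enough. Air would normally prevent that, but a dense layer of respiring amoebae in rich medium can create suitable conditions.

That makes me wonder what your lysates will contain. Gentamicin is used only at the start, so any bacteria that survive it outside the cells, or are released later, have nearly a day to grow at 37°C. With a doubling time of roughly two to three hours, even a late start could give a tenfold to hundredfold increase. Three washes will remove most free bacteria but leave those attached to amoebae and plastic, and these will be plated as though they were intracellular. Since this growth occurs at only one temperature, it won't cancel out, and neither amoeba counts nor uninfected controls will reveal it.

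I'd add a second 1 h gentamicin treatment before each harvest, with parallel wells that omit it, and plate the medium and final wash.

At 24 h, I expect the 25°C counts to be well below their starting value. The 37°C counts may be higher or already rebounding, with regrowth more likely by 48 to 72 h. However, the truly intracellular population may have fallen at both temperatures, and without that second treatment you can't interpret a 37°C advantage as better intracellular survival.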